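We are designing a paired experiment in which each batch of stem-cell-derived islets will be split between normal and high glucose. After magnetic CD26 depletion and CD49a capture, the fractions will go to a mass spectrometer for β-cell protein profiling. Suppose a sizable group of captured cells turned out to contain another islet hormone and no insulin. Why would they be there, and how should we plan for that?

Somatostatin-producing δ cells are known to follow β cells through those two steps in one human embryonic line and protocol. They are distinct cells and can constitute around a sixth of the capture. A spectrometer pools their proteins with everything else, and insulin staining with SLC18A1 or glucagon will not identify them.

Why they follow is unsettled. They might display CD49a and bind the beads, or remain stuck to β cells after incomplete dissociation, but neither idea has been tested.

Because the picture differs between laboratories, examine both of your glucose conditions. Before digestion, stain starting and captured cells for insulin, somatostatin and nuclei, with a secondary-only control. Count the somatostatin-only cells in several hundred, inspecting clumps for pairs that resemble a single double-positive cell. Confirm that the stain works if neither sample shows somatostatin. This count measures carryover without telling you its cause.

If the share could affect your profiles, report it for each condition and call the samples β-enriched. Co-stain key glucose-responsive proteins with each hormone before attributing them to β cells.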